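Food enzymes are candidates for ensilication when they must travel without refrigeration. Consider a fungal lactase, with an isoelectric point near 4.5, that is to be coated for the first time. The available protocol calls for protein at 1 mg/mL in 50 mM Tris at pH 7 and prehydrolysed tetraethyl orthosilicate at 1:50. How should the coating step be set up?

Choose the buffer before committing the stock. An acidic vaccine antigen can yield virtually no filterable powder in Tris, yet is captured almost completely in 50 mM glycine at pH 7.4. For lactase, this is a risk to test.

Run duplicate 1 mL reactions in both buffers, including protein-free blanks. After an hour, centrifuge at 14,500 × g and wash with 200 µL of water. Assay supernatant and wash against buffer-matched standards, because precipitate alone does not demonstrate capture. Retain Tris if the enzyme is captured and released intact. Otherwise, adopt glycine if it passes those checks.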